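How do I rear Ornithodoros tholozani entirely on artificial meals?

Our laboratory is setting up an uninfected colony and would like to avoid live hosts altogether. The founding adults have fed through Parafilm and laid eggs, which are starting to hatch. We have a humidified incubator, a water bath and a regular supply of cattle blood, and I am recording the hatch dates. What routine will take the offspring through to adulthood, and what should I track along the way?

The essential change is to let the larvae spend a night directly in blood. They appear too small to attach to the film that serves your adults, so a membrane-only colony can stall at its first meal.

1. Store larvae in the dark at 25°C and 80% relative humidity until they are 14–32 days old.
2. Obtain heparinized bovine blood that tests negative for Borrelia by PCR, and use it within a week of collection.
3. Pipette 100 µL into a 1.5 mL conical microcentrifuge tube and put five larvae into the liquid.
4. Incubate overnight in a water bath at 35°C.
5. Take off the blood, wash with three changes of phosphate-buffered saline, and dry the larvae on tissue.
6. Move each engorged larva to a separate tube with two lid holes, covered on the inside with breathable tape. Let it moult under the original storage conditions.
7. Give any that stayed flat another chance a week later.

Nobody has established the best immersion time, so run a few tubes and write down the hours. Count engorgement and deaths out of all larvae exposed, but moults out of those that engorged. Expand when you have nymphs.

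Nymphs and adults can use Parafilm. Feed five of the same stage over 1.5 mL of blood for an hour at 37°C. For first-stage nymphs, prick the film with a 23-gauge needle so that they touch blood. Coat the side facing the ticks with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, and let the solvent evaporate completely in a fume hood. Stay with one dog, as switching might slow development.

Expect to lose somewhat under a tenth of the larvae, and allow roughly eight months to a year and a half per generation. Experience with this routine is limited. Younger larvae, bigger groups and briefer immersions are unvalidated, the gain over membranes is unquantified, and any effects on later behaviour are unknown.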